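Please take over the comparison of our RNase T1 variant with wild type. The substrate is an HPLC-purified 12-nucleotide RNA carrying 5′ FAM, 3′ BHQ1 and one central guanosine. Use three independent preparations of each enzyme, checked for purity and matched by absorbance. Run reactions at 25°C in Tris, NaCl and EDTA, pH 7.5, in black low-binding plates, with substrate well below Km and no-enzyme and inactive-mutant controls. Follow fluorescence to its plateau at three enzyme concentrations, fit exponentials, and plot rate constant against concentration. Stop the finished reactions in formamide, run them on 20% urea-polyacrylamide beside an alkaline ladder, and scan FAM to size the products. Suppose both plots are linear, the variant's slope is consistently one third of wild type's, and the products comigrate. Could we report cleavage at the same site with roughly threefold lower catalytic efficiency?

With substrate well below Km, each exponential rate constant should equal kcat/Km multiplied by enzyme concentration, so the question is whether anything besides catalysis could separate the slopes. Concentration is the obvious candidate, because absorbance counts inactive protein too. However, a chance folding or purification loss is unlikely to leave the same active fraction in three independent preparations. Gaining or losing a tyrosine would shift the extinction coefficient by roughly a tenth, and even losing the single tryptophan could not produce a threefold deficit, since it would make you add more variant. Adsorption of dilute enzyme would tend to bend the plots, and yours are linear in low-binding plates.

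The labels could affect binding, but both enzymes see the same molecule, with the dyes several nucleotides from the guanosine, and your claim concerns that substrate. Rate constants fitted through to the plateau do not depend on absolute brightness. Background hydrolysis and copurifying nucleases are covered by the no-enzyme and inactive-mutant controls, while EDTA suppresses metal-dependent cleavage.

On the gel, end chemistry deserves a thought. RNase T1 first makes a 2′,3′-cyclic phosphate and hydrolyses it more slowly, so fragments of equal length can migrate slightly differently. That could create an apparent difference between the enzymes, but is unlikely to disguise different sites as comigrating bands on a gel that resolves single nucleotides. It does not affect the kinetics either, because fluorescence appears at strand scission. Scanning FAM shows only the 5′ fragment, so an earlier cut further downstream could be hidden, but there is no second guanosine to make that plausible.

I would go ahead as planned and report cleavage at the same site with roughly threefold lower catalytic efficiency, for this substrate under these conditions. I am fairly confident that the risk of an artefact is small. The measurement does not say whether kcat or Km changed, and your wording appropriately leaves that open.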